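One vial of antimycin A can halt division in heart-derived cells while another barely slows it, although both raise the same oxidative stress marker. What differs between these lots of the respiration inhibitor is unknown.

A powder sold as fucoidan, a seaweed polysaccharide, can show a reasonable molecular weight and carbohydrate infrared bands while containing no detectable fucoidan. Each material passes a check that doesn't measure what the experiment depends on.

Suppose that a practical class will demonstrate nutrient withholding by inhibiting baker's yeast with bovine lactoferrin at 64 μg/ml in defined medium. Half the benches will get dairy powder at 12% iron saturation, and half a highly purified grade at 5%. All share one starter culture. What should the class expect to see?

Again, one comforting measurement is standing in for the contents of separately made products.

| Material | Reassuring check | What it misses |
|---|---|---|
| Antimycin | Stress marker | Unknown difference |
| Fucoidan | Molecular weight | Wrong substance |
| Lactoferrin | Empty iron sites | Probably active fragments |

Unlike false fucoidan, both lactoferrins can be genuine, so confirming identity is insufficient. Provisionally expect inhibition with the powder and growth with the purified grade, which students might blame on their pipetting.

That direction comes from limited experience with lactoferrin: largely intact protein can be about 16-fold weaker than fragment-rich powder, despite carrying less iron. The powder's activity can outlast dialysis and disappear on iron loading, yet neither shows that binding capacity sets potency.

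Before the class, check both for fragments by SDS-PAGE at 2 and 100 μg per lane, since purified grades can contain them too. Titrate untreated, depleted and loaded portions of each to 1,024 μg/ml, using remeasured protein concentrations. Then have students compare iron states within a product, and products after depletion.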